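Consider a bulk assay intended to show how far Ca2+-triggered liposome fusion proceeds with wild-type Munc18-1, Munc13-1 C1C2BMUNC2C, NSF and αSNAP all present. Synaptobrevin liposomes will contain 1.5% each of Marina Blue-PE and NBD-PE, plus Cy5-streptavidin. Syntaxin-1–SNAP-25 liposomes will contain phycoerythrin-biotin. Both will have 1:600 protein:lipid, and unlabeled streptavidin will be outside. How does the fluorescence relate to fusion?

Fusing equally sized labeled and unlabeled membranes halves dye density, here from 1.5% to 0.75%. Calibrating FRET against density puts that complete round at about 20% of the detergent signal. Fusion also unites the trapped probes, producing content FRET.

This reasoning assumes that it doesn't matter which population carries which probes. That fails with soluble synaptotagmin-1 C2AB or Syb49-93 as the stimulus, where swapping lowers both signals. Your complete protein set gives strong, nearly equal signals either way. Keep the planned labeling, confirm fusion by content mixing, and read the lipid amplitude against your calibration.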